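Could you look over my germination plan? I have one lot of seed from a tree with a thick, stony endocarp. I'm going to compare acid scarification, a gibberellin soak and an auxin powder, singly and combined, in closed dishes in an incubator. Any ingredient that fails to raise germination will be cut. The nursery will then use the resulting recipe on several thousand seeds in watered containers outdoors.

The detail that stands out is that you will choose in closed dishes and produce in draining soil. Pretreatment rankings can flip between those settings in seed with a stony endocarp, so your rule could cut ingredients that multiply the nursery's yield. That isn't established for stony species generally, but it is good reason to test yours.

Add a container comparison before cutting anything. From the lot destined for the nursery, prepare untreated, gibberellin-only, acid-plus-gibberellin and three-ingredient groups, along with any other recipe you might adopt. Apply acid before the soak and powder after it, so that the hormones are neither destroyed nor rinsed away. On one day, start about 70 seeds per group in dishes and as many in the nursery's own containers, under its normal watering. Follow emergence for two months or more.

Cut the auxin if acid plus gibberellin equals the complete recipe in soil, and cut the acid too if gibberellin alone equals it. Matching rankings mean that dishes are adequate for this lot. Otherwise, send the nursery the recipe that wins in its containers.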